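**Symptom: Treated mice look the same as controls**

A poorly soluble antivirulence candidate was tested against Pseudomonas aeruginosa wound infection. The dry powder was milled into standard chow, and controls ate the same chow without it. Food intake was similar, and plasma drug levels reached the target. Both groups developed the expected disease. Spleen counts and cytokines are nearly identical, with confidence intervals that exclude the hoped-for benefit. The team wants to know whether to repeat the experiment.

**Action:** Accept the negative result for this regimen. A benefit can be hidden when a compound is delivered in DMSO/PEG400, because those solvents can lower bacterial counts and inflammation in both groups. These mice received dry powder in their ordinary food, so no solvent was present to treat the controls. Exposure was confirmed, and there was ample disease to improve. Report the treated-minus-control differences with their confidence intervals, using log-transformed counts, and conclude that the planned benefit was not achieved in this model. There is no reason to repeat it with another vehicle.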